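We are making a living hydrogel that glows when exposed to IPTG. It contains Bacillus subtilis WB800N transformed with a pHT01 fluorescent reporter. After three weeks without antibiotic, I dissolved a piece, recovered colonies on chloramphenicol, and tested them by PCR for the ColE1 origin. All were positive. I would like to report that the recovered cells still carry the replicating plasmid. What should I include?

Your primers target a sequence that WB800N already owns. Both it and WB800 have an integrated pBR322-derived plasmid carrying the ColE1 origin, bla, some of tetA, and cat (split by neo in WB800N). Shuttle vectors can also recombine into this region, so neither resistance nor fluorescence demonstrates independent replication.

Include a gel of uncut and digested minipreps, made with lysozyme, from recovered colonies, your starting stock, and untransformed cells. Claim retention only where free plasmid and all fragments match the purified reporter and are absent from the host. Build future hydrogels with a strain lacking vector remnants.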